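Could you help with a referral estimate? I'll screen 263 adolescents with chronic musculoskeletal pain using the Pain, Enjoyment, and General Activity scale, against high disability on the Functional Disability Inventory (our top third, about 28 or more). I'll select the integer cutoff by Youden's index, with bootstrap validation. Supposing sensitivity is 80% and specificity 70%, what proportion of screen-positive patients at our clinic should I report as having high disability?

What I need here is the positive predictive value, which depends on prevalence as well as sensitivity and specificity. High disability is defined as your top third, so I have about 88 adolescents with it and 175 without. The screen would flag about 70 of the first group and 53 of the second, giving 70 out of 123.

I wonder first whether giving the questionnaires does anything besides measure. Rating pain interference just before rating disability could nudge the answers into agreement, and the two scales overlap in content. That would matter if you were claiming independent evidence of physical impairment. Your target is the Functional Disability Inventory score itself, though, so the overlap is a legitimate reason the screen works, and a small order effect is unlikely to move the estimate much.

Next I consider what choosing the cutoff does. Maximising Youden's index in the same patients flatters the performance slightly. With few integer cutoffs and 263 patients, I would expect optimism of roughly a couple of percentage points, which your bootstrap will estimate if it repeats the selection in each resample. Even 78% sensitivity and 68% specificity would give 55%, so the message would hold.

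Finally, I check the dull step of cutting at the top third. Tied scores around 28 could shift prevalence a little, but 31% to 36% only moves the answer between about 55% and 60%. A different patient population could move it further, but you are applying it to the clinic that supplied the sample.

I would report that about 57% of screen-positive patients at your clinic have high disability, defined as a score of about 28 or more, with a rough 95% interval of 48% to 66%. For referral planning, about 47 of every 100 patients screened will be positive, and about 27 of those will have high disability.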